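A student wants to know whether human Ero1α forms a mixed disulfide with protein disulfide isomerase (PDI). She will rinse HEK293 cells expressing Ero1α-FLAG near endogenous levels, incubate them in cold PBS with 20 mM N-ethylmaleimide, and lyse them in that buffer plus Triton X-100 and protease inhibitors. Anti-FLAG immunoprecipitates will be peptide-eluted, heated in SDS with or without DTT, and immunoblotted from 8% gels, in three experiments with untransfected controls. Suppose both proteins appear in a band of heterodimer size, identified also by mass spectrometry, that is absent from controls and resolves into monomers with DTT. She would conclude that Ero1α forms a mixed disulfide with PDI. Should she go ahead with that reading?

The central question is whether the bond seen on the gel existed in the living cell. An Ero1α molecule in the endoplasmic reticulum continually exchanges disulfides, and any thiols left free during lysis or heating could create or destroy links. Here, the cells pass from a rinse into cold N-ethylmaleimide, which crosses membranes and caps accessible thiols before detergent arrives. At 20 mM it is in large excess, and it remains present during lysis, leaving little opportunity for new pairings.

Alkylation is not instantaneous, so some exchange could occur during the rinse and the first moments of trapping. That could alter how much complex is captured, but she is not claiming an amount or a lifetime. A buried cysteine might also escape capping and become exposed in hot SDS. By then, however, the proteins are dilute and their noncovalent contacts are being disrupted, making this an unlikely source of a reproducible, discrete heterodimer.

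Forced pairing through overexpression is a small risk because the tagged protein is near endogenous levels. Antibody chains could produce misleading bands on a nonreducing gel, but peptide elution limits their release, and the untransfected controls address both these and nonspecific binding to the resin. Mass spectrometry distinguishes PDI from related proteins that an antibody might confuse with it.

The two proteins could conceivably migrate together in separate complexes. Yet the band has the size expected for one of each, roughly 120 kDa, survives heating in SDS, and yields both monomers with DTT. A direct disulfide is much the simplest explanation, and there is little room in that mass for a bridging protein.

She should go ahead with her reading as planned. The risk of a handling artefact is low, and the stated result would support, with high confidence, the conclusion that Ero1α forms a mixed disulfide with PDI in these cells.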